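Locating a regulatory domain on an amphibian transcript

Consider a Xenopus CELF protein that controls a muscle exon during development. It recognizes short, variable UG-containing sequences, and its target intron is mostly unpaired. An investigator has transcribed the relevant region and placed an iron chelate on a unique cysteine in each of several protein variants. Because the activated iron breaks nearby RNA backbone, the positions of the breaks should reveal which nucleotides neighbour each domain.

Defined buffer serves well for folded RNAs and keeps radical scavengers out. An unpaired intron, however, presents many low-affinity landing places, each a source of background cleavage. A little nuclear extract can make the true pattern clearer, probably because its RNA-binding proteins occupy those places. The conjugate is then supplied at around ten times the RNA concentration, since an amount that saturates naked RNA may be inadequate.

Choose a fragment with few binding sites, as multiple binding registers can yield few strong cuts. Denature it briefly at 95°C and snap cool. Assemble reactions of about 33 µL with 0.1 µM RNA in 20 mM HEPES-KOH (pH 7.4), 100 mM KCl and 2.5 mM MgCl₂. Add splicing-competent nuclear extract to 9% by volume, ATP to 1 mM and creatine phosphate to 20 mM. The need for these two supplements has not been established. Catalase makes reticulocyte lysate unusable.

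Introduce conjugate at 0.9 and 1.2 µM in separate tubes, starting values appropriate to a dissociation constant of roughly 10 nM. Prepare reference tubes with mock-conjugated cysteine-free protein and the same extract. Hold at 30°C for 30–45 minutes and chill for 5–10. Bring fresh ascorbic acid to 5 mM and H₂O₂ to 0.025%. After ten minutes on ice, add one volume of 0.3 M sodium acetate, 2% SDS and 30% glycerol, and isolate the RNA for primer extension.

Normalize to invariant background bands and calculate R = conjugate intensity / reference intensity. A cut is strong when R is at least 2. Weak cuts, at 1.2–2, fluctuate and must be replicated.

The advantage of extract has only qualitative support from one system. Titrate any new conjugate in its presence and absence, retaining the condition with the best reproducible R values. Finally, confirm that the variants regulate splicing and that binding-surface or RNA-site mutations eliminate cleavage. Even a verified contact may be dispensable for regulation.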